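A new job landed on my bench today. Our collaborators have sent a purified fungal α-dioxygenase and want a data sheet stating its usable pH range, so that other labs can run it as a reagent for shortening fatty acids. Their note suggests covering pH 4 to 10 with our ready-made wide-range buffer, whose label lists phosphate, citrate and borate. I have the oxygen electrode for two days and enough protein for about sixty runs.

Whatever range I write down, people will take it as a property of the protein. But phosphate can strongly inhibit this family, and that bottle would put it in every run. If the inhibition changes with protonation, dividing by the maximum won't remove it, and I might describe a tolerant enzyme as a fussy one. Using separate buffers matters more than anything else here.

First I'll weigh out 0.2 M stocks. Each 100 mL takes 1.64 g anhydrous sodium acetate (pH 4–6, adjusted with HCl), 2.42 g Tris base (pH 7–9, with HCl) or 1.50 g glycine (pH 9–10, with NaOH). I'll titrate at 25 °C and dilute twofold in the assay.

Next I need a benchmark, which will be Tris at pH 7 and 25 °C with 2 mM myristic acid and 1% (v/v) Triton X-100. Omitting detergent would lower the rate substantially. Then I'll collect replicate initial slopes at each pH, covering 9 with both Tris and glycine.

Will the weak points hold? Capacity is 2.3 × C × f × (1 − f), where C is concentration and f = 1/(1 + 10^(pKa − pH)). I get about 12 mM per pH unit for acetate at 6 and 17 for Tris at 7, which should be ample against roughly 0.25 mM oxygen. I'll still measure pH before and after, and skip 6.5, where neither works well.

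The graph gets one trace per buffer, with any mismatch left visible. A narrow peak will need a second buffer to back it up, and I'll note that poor fatty acid solubility may depress the acidic end.

Finally, so few homologues have been examined that I can't assume this one is sensitive. I'll spike the benchmark with rising phosphate at matched pH and ionic strength, and advise against it if rates drop beyond scatter. PIPES, HEPES, MOPS and their relatives need that test too. The ready-made bottle qualifies only if it reproduces my single-buffer rates everywhere.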